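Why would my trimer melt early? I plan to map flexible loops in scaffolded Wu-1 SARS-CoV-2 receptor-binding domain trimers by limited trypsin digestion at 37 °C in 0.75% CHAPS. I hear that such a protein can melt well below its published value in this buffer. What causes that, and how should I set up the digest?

Nobody has established why. One such trimer does melt around 37 °C in that buffer, versus a reported 49 °C, but CHAPS, batch, method or other buffer differences could be responsible. Digesting there risks mistaking unfolded regions for loops.

Labs report conflicting detergent effects, so melt your batch with and without CHAPS side by side. The assembled nanoparticles keep well at 22–27 °C or refrigerated, but for free trimers 25 °C is only a sensible first try. Digest at 25 °C if your CHAPS curve is still at baseline there, and otherwise go colder.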